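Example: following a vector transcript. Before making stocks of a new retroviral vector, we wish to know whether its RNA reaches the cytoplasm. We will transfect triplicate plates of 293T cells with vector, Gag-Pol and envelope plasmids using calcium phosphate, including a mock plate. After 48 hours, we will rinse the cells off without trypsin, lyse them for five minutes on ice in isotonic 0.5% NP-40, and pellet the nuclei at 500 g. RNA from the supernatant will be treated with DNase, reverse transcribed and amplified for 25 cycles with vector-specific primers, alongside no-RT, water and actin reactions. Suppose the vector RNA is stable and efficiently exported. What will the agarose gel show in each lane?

Your gel will report any amplifiable vector sequence in the supernatant, so it is worth asking what could give a band if no RNA were exported. The first candidate is transfected plasmid, which is abundant and can enter the cytoplasmic fraction. However, RNA extraction and a properly buffered DNase digestion should reduce it below detection at 25 cycles, and your no-RT lanes test this directly. Plasmid would give a band with or without reverse transcriptase, so it would not pass unnoticed.

The second is nuclear RNA leaking during lysis. Five minutes in cold isotonic NP-40 followed by a gentle spin normally leaves nuclei intact. A retained transcript might leak enough for a faint band, but mimicking an abundant exported one would take substantial nuclear breakage or a saturated PCR. Actin would not reveal leakage, so an actin pre-mRNA reaction is useful if you later want to claim efficient export. It does not change the prediction for a transcript that is exported.

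You should see a clear band of the predicted vector size in the RT-positive lanes from all three transfected plates, at similar intensity, and no vector band from the mock. Actin should appear at comparable strength in all RT-positive samples, including the mock. The no-RT and water lanes should be empty, apart from possible primer-dimer near the bottom. That pattern supports the vector RNA reaching the cytoplasm and is a reasonable basis for making stocks.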